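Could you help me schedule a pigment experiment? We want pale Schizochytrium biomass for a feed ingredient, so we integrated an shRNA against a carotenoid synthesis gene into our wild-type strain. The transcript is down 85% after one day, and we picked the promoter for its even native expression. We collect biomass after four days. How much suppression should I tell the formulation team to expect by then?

Tell them roughly 65–70% at the transcript level, marked as provisional. Silencing in Schizochytrium weakens as a batch ages, however even the promoter's native expression looks. A possible reason is that the host has no RNA-dependent RNA polymerase to amplify the signal. Supplying one restores about 20% at 96 h, so subtract 20 points from your early figure or divide it by 1.2. That allowance is indirect. If losing anywhere from 5 to 35 points would change the team's plans, measure harvest mRNA against equally old parent cells first.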